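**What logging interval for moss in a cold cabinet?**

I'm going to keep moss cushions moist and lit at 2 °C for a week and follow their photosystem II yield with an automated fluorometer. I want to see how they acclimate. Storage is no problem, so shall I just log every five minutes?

Let the moss's tolerance decide. Every yield value costs a saturating flash, and tentative evidence from chilled Arabidopsis points to substantial inhibition with readings more frequent than hourly. Moss may differ, but you could mistake a logging effect for acclimation.

Start hourly. Alongside, keep matched cushions equally cold and lit, free of daytime flashes and dark spells. Compare predawn Fv/Fm, end-of-week yield and growth. If logged cushions do worse, try logging less often and check again. Go to five minutes only once that rate shows no disadvantage side by side.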